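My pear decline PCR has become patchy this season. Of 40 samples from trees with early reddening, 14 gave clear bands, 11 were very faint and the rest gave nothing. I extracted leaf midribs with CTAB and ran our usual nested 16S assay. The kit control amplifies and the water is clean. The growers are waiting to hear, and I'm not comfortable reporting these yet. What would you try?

My best bet is PCR inhibition, because reddening pear leaves are rich in phenolics and polysaccharides that carry through CTAB. Your kit control shows that the PCR works, but says nothing about the extracts. Next likeliest is low, uneven phytoplasma titre, especially early in the season or on quince rootstock. Some negatives may also be real, since girdling, root damage and graft incompatibility cause reddening too.

One run should separate these. Take four faint, four negative and two clear extracts, and test them neat, at 1:10 and at 1:50. Also spike each neat extract with a little positive DNA, comparing it with the same spike in water, and run a plant control such as COX or trnL.

If dilution helps or the spike fails, you have inhibition. Rerun all 26 doubtful samples at the best dilution with BSA at 0.4 µg/µL, and clean stubborn ones on a silica column. If the spike works but the plant control fails, re-extract with 2% PVP and fresh mercaptoethanol in the CTAB. If both work, resample, pooling midribs and shoot phloem from three or four branches in late summer or early autumn. Roots are useful in winter, provided the rootstock is pear.

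Nested PCR usually gives strong bands from true positives, so the faint ones could also be nonspecific products or slight carryover, which one clean water won't exclude. Include an extraction blank, healthy pear and a water every five or so tubes through both rounds, and sequence two faint and two clear products. If results stay patchy, use a 16SrX real-time assay with an internal control, or send those samples to a diagnostic lab.

Meanwhile, I'd tell the growers that 14 are provisionally positive and 26 are being retested. Count a faint sample only if it repeats from a fresh extraction, and report final negatives as "not detected", since one test can't clear a tree.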